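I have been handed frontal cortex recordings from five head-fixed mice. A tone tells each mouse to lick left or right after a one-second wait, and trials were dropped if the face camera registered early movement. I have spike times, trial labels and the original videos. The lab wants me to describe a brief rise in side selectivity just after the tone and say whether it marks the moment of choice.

These trials reached me by staying under a motion threshold, which caps a movement's size and ignores its direction. A mouse could shift its jaw slightly toward the cued spout every time and still pass. The motor command or its sensory feedback would then look like a choice signal.

So I will start with the videos. I need jaw position and muzzle luminance from accepted trials, referenced to frames before the tone, since a later reference could hide an early twitch. For each mouse, I will predict the cued side using cross-validated linear discriminant analysis, covering both tone and wait, and compare accuracy with shuffled labels. Pooling could dilute one mouse's habit.

The comparison that matters most is whether the neural rise appears in mice whose motion tells me nothing. If it does, visible movement is an unlikely explanation, although hidden muscle tension would take electromyography to exclude. If it appears only in mice whose faces reveal the side, I will compare the timing and call it possibly movement-related. That association would not prove cause.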